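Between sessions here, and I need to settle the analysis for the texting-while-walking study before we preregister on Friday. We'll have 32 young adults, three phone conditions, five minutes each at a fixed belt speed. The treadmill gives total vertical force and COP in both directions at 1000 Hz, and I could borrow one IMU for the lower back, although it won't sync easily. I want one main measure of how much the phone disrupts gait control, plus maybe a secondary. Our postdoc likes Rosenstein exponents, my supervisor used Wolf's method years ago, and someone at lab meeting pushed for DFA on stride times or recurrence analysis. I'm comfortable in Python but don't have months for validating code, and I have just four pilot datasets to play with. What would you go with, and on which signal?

I'd preregister step width variability from mediolateral COP as the main measure, with the short-term Rosenstein exponent from the lower-back IMU as the secondary. Step width variability reflects side-to-side control, which depends heavily on vision, and you can verify it by Friday. The IMU needs no precise sync because it can identify its own strides, and a stamp at the start will line up the trials well enough.

I'd specify the following:

- Give six minutes of familiarisation, counterbalance the conditions and discard each trial's first 30 seconds.
- Low-pass COP at about 10 Hz, detect steps from its fore-aft sawtooth, and take width as the lateral difference between successive mid-stances. Use the standard deviation over 400 steps, checking that your slowest stepper provides enough.
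- For Rosenstein, use mediolateral acceleration from 150 strides, resampled together to 15,000 points. Start with five dimensions and a delay of 10 samples, exclude neighbours within one stride, and fit over the first half stride.
- Run a repeated-measures model with one main contrast, such as texting against no phone. With 32 people, you have about 80% power for a paired effect size of 0.5.

If you can't get the IMU for every session, run Rosenstein on unfiltered mediolateral COP instead, with its own delay from the first mutual information minimum. Its divergence curve can rise quickly for about 1.5 to 2 strides, so half a stride would catch only the start. Check the bend in your pilots and preregister a window that spans the rise, or a fit from 10% to 90% of it, reporting the half-stride value for comparison.

Wolf's method is more sensitive to noise and mainly useful for comparison with your supervisor's earlier work. DFA would be better if your question were about stride timing regulation, but your roughly 250 strides fall short of the 500 or more usually recommended. Recurrence analysis adds more settings than four pilots can justify.

Use the pilots to check step detection and agreement between trial halves, then freeze the settings without looking at which gives the biggest effect. The nolds package implements Rosenstein, but set its parameters explicitly and inspect the curves.

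Do record typing speed and errors, including a standing baseline, because people may protect their walking by texting worse.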